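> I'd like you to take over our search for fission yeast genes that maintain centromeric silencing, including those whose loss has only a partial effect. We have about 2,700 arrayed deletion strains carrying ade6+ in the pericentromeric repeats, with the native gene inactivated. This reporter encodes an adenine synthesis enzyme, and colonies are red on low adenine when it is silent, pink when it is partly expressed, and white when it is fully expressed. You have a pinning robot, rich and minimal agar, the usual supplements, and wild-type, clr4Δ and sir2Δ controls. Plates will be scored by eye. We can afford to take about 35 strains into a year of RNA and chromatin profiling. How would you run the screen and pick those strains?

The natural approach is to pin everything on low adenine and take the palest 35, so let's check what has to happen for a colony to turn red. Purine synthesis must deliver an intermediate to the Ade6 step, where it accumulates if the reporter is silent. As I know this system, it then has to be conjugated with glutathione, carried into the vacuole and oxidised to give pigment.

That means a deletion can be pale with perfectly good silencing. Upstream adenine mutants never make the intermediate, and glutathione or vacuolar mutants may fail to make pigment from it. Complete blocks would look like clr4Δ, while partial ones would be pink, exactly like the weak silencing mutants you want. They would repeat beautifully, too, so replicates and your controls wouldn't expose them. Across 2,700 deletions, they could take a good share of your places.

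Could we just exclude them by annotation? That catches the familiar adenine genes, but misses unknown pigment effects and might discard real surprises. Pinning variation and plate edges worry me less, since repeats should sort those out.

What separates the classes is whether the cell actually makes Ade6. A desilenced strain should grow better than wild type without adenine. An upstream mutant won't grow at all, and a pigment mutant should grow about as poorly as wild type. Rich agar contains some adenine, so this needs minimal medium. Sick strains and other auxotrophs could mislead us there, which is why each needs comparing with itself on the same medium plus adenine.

Should colour still be the first filter, with growth as a follow-up? That would make sense if growth were expensive to test, but the robot can pin one medium as easily as another. A colour filter would admit all those pigment mutants, and it would permanently discard any partly desilenced strain that still looks red by eye. Those are among the strains you most want, so growth should be tested across the whole library.

I'd pin all 2,700 in quadruplicate on minimal agar with and without adenine, using light inocula so that carried-over nutrients don't hide differences. Wild type, clr4Δ and sir2Δ would set the scale, and I'd score when sir2Δ is plainly ahead of wild type. Each strain would be classed as growing strongly, moderately, only slightly better than wild type, or no better, allowing for its health with adenine.

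I'd take the strong and moderate growers into profiling, using agreement between replicates to trim the list to about 35. The moderate group is where I expect your partial effects. A low-adenine plate can provide supporting evidence, but I wouldn't demand a colour change or hold places for pink colonies. The faintest defects may escape, and if fewer than 35 strains grow convincingly, I'd profile fewer.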